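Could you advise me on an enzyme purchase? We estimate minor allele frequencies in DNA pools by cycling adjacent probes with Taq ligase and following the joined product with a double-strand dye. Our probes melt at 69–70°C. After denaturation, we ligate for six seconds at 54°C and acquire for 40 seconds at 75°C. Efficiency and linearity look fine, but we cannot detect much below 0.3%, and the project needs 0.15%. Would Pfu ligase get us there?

I would hold off on ordering it. Your enzyme has 40 more seconds to work in each cycle than you intended. Melted probes probably still pair fleetingly at 75°C, and any that get sealed become templates, so pure wild type starts to resemble a weak positive. Here is my plan.

1. Try acquisitions of 30, 20 and 15 seconds, discarding any that your cycler cannot read consistently. Saving ten seconds may improve your limits by a factor of about three, although that estimate has a small evidence base and your SNP may differ.
2. Replace one probe on each strand with a shorter version melting at 65–67°C, so that it is less likely to be bound during acquisition. The product must still melt at least 10°C above the probes.
3. Include a frequency series and around 25 wild-type samples in every condition. Subtract three standard deviations from the wild-type mean Ct and convert that to frequency on the matching standard curve. This is your detection limit. Subtracting ten gives your quantification limit.
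4. Adopt the condition with the lowest limits and confirm its accuracy on known genomic mixtures. Efficiency cannot choose for you, since it can stay steady as background grows.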